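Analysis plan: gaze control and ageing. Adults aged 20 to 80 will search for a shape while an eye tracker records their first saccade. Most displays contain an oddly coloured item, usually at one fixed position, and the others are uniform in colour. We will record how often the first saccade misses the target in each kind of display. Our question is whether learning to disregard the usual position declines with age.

Easily captured observers have more to suppress, so a raw age correlation could reflect distractibility. Using miss rates and disjoint rare-position trials, we will compute suppression (rare minus frequent) and capture (rare minus uniform). We will correlate suppression with age before and after partialling out capture, giving intervals.

Because gaze-based suppression has unproven reliability, which extreme observers can inflate, split-half reliability and both correlations will be recomputed without odd-versus-even bivariate outliers (minimum covariance determinant, squared distance above 13.8). Only an association surviving both checks will be attributed to learning.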